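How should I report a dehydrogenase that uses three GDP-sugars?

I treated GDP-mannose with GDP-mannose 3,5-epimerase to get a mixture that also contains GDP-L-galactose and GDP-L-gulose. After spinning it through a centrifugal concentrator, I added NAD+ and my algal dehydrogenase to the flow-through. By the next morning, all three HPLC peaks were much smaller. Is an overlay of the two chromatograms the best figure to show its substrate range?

First add fresh GDP-mannose to some flow-through, without dehydrogenase, and check overnight for conversion into the other isomers. The addition is essential because an equilibrated mixture looks unchanged even with active epimerase.

Enough epimerase can survive filtration to keep refilling one true substrate from the other two, shrinking all three peaks. If you find activity, remove it by another method and repeat the check.

For your figure, show identified products over time from reactions demonstrably free of epimerase activity. Your present overlay supports, at most, acceptance of at least one component.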